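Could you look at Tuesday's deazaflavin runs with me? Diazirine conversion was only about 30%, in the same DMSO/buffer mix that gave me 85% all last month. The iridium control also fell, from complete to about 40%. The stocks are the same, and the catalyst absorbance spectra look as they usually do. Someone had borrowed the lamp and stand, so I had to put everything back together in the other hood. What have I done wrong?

Most likely, less light is reaching your vials since the move, because both catalysts dropped together. Check these in order:

1. The lamp may be farther away or off centre. Restore the old spacing and any reflector, since doubling the distance can quarter the intensity.
2. The borrower may have turned the power down or returned a different lamp head, so check the dial and wavelength label.
3. If you degas, the new hood's line may be admitting oxygen. Flush it and check the connections.

Then rerun the iridium control with your usual stirring and cooling. Complete conversion means you can carry on. If it stays low, try the old hood, then another lamp, then fresh diazirine. Once it works, photograph the setup and cut a spacer to fix the distance.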